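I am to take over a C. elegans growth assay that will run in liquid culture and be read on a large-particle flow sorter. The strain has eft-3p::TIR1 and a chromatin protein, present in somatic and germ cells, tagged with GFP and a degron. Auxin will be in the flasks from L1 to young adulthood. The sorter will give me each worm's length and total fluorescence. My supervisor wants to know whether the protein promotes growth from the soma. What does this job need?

Above all, I need to take worms from those same flasks and look at their germ cells under a microscope. Total fluorescence pools the tissues, so a large drop won't tell me whether the germ line kept its protein. With prolonged auxin, eft-3p::TIR1 can deplete a target there as well as in the soma, and a growth defect would then be ambiguous. Labs get different results on this, so I can't borrow anyone else's answer.

I'll sample treated and untreated cultures on sorting day, plus tagged worms without TIR1 to reveal any loss that needs no auxin. Using an independent marker, I'll find the gonad's middle plane and average three distal regions of about 9.7 × 12.9 μm. I'll subtract background from worms with only the driver and marker, and confirm somatic depletion too.

If germline GFP holds, I'll report it with the sorter data. Otherwise I'll run sun-1p::TIR1 and a single-tissue driver under the same exposure, verifying where each removes the protein. I'll call the effect somatic only when growth changes with germ cells measurably spared.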